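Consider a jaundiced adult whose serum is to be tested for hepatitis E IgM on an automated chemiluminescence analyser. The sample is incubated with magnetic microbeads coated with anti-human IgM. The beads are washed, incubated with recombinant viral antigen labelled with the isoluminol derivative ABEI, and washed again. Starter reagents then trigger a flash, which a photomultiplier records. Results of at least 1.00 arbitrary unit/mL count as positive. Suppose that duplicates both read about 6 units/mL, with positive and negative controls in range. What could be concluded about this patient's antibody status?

This is an IgM capture assay. The beads collect a sample of the patient's IgM, whatever its specificity, and a magnet holds them while the rest of the serum is washed away. Labelled viral antigen then binds only where the captured antibody recognises it. After a second wash removes unbound antigen, the starter reagents oxidise the remaining ABEI, and the size of the flash reflects how much hepatitis E-specific IgM was captured.

Because the patient is jaundiced, it is natural to wonder about bilirubin, which absorbs blue light in the region where isoluminol emits. To affect the reading, however, it would have to be present in an appreciable amount when the flash occurs. Here the serum has been removed and the beads washed twice before any light is produced, so only traces could remain. The same applies to haemoglobin or fat. Absorption by residual bilirubin would also lower the signal, so it could not explain a reading six times the cut-off. The jaundice gives no reason to distrust this result.

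The controls show that the run performed properly, and the agreement between duplicates makes a one-off pipetting or washing error unlikely. At about 6 units/mL against a threshold of 1.00, the result is well clear of the borderline region where ordinary measurement variation could change its classification.

The patient is therefore positive for hepatitis E IgM. In an adult with jaundice, this supports acute or recent hepatitis E infection. The units are specific to the assay and do not measure viral load or disease severity, and IgM can persist for some months, so current viraemia would be a separate question for an RNA test. The antibody result should be reported as anti-HEV IgM positive.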